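Researchers studying dissociation tend to regard nature footage as neutral. Watched alone in a dim room, however, it produces some detachment itself, reducing the apparent effect of a deliberate induction such as gazing into a mirror.

Similarly, uncoated rough plastic can take bacteria out of suspension, probably because they stick. A light-activated coating removes few in darkness, so subtracting the uncoated loss undersells its killing. Neither control is idle.

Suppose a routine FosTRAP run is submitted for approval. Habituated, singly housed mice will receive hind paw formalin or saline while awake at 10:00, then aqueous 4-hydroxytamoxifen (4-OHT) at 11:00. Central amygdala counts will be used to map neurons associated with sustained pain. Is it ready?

The only baseline involves a manipulation, and any response to it will shrink the measured difference. Like the footage and the plastic, saline injection contributes signal, because handling and puncture activate the amygdala. This schedule would probably understate formalin's effect and tag irrelevant cells. Both groups need the needle, so change the timing, choosing it for contrast rather than peak Fos.

1. Move 4-OHT to 15:00, at 50 mg/kg. Preliminary evidence indicates that saline labelling is elevated at two hours but near baseline at five, while formalin labelling persists.
2. In a new setup, pilot both delays, including mice given only 4-OHT.
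3. Adopt the delay at which saline approaches that group and formalin stays high, even if the other labels more cells.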